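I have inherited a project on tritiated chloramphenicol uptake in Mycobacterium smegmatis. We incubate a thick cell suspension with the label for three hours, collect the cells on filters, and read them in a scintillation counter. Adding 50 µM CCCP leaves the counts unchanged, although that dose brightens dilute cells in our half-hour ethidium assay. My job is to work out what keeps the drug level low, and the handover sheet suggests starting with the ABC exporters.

The positive control used a different substrate, fewer cells and a shorter exposure than the filter assay. A CCCP dose that raises ethidium can leave a drug unchanged even when a pump from a proton-driven family limits its accumulation, and counting tritium does nothing to remove that risk. The evidence for such misses is narrow and their cause unsettled. I will match density and timing, but even a repeated null means only "no detectable CCCP effect." It cannot send me to the ABC exporters.

1. I will pick candidates across families, ideally from a transposon screen at partial inhibition, and confirm that knockdown sensitizes cells.
2. I will induce CRISPR interference for 18–24 hours, including a non-targeting guide and same-family transporters that were not hits.
3. I will then fix half of each culture in paraformaldehyde for one hour, stopping transport while preserving gross envelope defects. Ethidium samples get 2%. For counting, I will borrow the 4% used for mass spectrometry and check its suitability.
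4. CCCP must raise ethidium only in live cells, and a known wall defect must raise it in both halves.
5. I will calculate A = washed-cell counts / (initial medium counts × optical density), then R = A(depleted) / A(undepleted). Live and fixed cells need separate ratios because fixation shifts the baseline.
6. Across biological replicates, R above one only in live cells suggests efflux. A rise in both suggests leakiness, possibly with efflux too. Calcein AM accumulation should stay unchanged for a selective pump.
7. I will restore a guide-resistant gene with its operon partner, alongside a similarly expressed inactive mutant. Only the active protein should lower the counts.

Agreement would support efflux without proving direct transport, and redundant pumps could hide it. Since counts include labeled breakdown products, I also need to check that neither breakdown nor uptake depends on metabolism, which would undermine the fixed comparison.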